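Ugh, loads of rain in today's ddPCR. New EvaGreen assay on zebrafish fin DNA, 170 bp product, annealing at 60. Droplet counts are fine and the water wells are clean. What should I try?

Try an annealing gradient from 55 to 65 °C first, since incomplete amplification is the likeliest cause with a new assay. Run one sample at your current input and diluted fivefold, and you'll test the DNA on the same plate.

1. If temperature changes the rain, choose the setting with the tightest, best separated clusters. If some remains, try a two-minute extension and 45 cycles, keeping the ramp at 2 °C per second and the final stabilization steps at 4 and 90 °C.
2. If dilution helps, suspect inhibitors or overloading, especially with crude fin lysates. Aim for 10 to 20 ng per well, as EvaGreen also binds genomic DNA, and clean it up if necessary.
3. If the negative cloud is high or smeared, check that primers are around 100 nM each. Typical qPCR concentrations raise the background.
4. If purified DNA still rains, add 2 to 5 units of a restriction enzyme that spares the amplicon to improve template access. Give it 15 minutes at 37 °C before making droplets, since HindIII-HF and BamHI-HF may barely cut in EvaGreen supermix at room temperature. A gel beside uncut DNA will show whether yours worked.

If none of that works, check the product by melt curve or gel. Extra products call for new primers, ideally giving 80 to 120 bp. Rain confined to particular fish, even after cleanup, suggests a variant under a primer, which is common in zebrafish.

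Today's data may still be usable if moving the threshold across the rain doesn't change your conclusion.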